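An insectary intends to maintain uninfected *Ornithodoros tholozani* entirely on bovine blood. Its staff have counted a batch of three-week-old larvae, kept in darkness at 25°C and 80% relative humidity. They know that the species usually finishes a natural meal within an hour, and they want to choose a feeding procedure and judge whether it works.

Immerse the larvae in the blood overnight.

**Question 1. Why is this preferable to an hour on a membrane?**

The larvae seem too small to attach to artificial film, however quickly they feed on an animal. Direct contact lets them engorge, and most tolerate being submerged.

**Question 2. What exactly should the staff do?**

They should place five larvae, aged 14–32 days, in a 1.5 mL conical tube containing 100 µL of heparinized bovine blood, PCR-negative for *Borrelia* and at most a week old. After a night in a 35°C water bath, the larvae are drained, washed three times in phosphate-buffered saline and dried on tissue. Engorged individuals return to their previous conditions in separate ventilated tubes. Unfed ones try again a week later.

**Question 3. How should they judge success?**

They should score engorgement and death among all larvae exposed, and moulting among those engorged. Because the best duration is unsettled, they should time a few tubes and expand only after obtaining nymphs.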